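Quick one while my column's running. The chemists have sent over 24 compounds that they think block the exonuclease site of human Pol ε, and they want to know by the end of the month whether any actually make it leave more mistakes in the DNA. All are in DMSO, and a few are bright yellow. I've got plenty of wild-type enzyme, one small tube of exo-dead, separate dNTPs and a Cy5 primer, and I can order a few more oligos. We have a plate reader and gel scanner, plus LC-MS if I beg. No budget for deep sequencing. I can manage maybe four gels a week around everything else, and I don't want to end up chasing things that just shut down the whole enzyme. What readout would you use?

I'd use a drop-one-nucleotide Cy5 extension gel, pairing each compound with a four-dNTP reaction. A hit increases read-through while sparing normal synthesis, so general inhibitors drop out, and yellow colour shouldn't interfere.

- In week one, order templates with a single A, G or T, and omit the complementary dNTP. Avoid screening at C, where wild type can insert A and read through as readily as exo-dead, hiding real hits. That may not hold in every setup, so pilot your templates with both enzymes. Try 500 nM substrate, 1 nM enzyme and 200 µM dNTPs for 1 to 4 minutes, aiming for at least threefold separation. Low dNTPs can erase the gap. Aliquot the exo-dead first.
- In week two, screen at 30 µM with 1% DMSO throughout and 0.01% Triton to limit aggregation. Duplicates fit on four 30-lane gels, including vehicle and exo-dead controls. Stop the four-dNTP reactions before completion, or you'll miss inhibition.
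- Then run dose responses on hits, and confirm that they protect a mismatched primer from excision without dNTPs.

If the controls won't separate, screen by mismatch excision instead, though that only demonstrates exonuclease inhibition. Save the LC-MS favour for confirming a wrong base in the products from your best one or two hits.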